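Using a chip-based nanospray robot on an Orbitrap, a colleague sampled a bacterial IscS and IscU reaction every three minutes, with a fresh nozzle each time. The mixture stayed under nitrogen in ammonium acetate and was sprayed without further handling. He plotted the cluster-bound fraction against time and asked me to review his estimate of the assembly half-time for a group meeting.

Quoting that half-time would attribute the buffer's inhibition to the proteins. Ammonium acetate slows IscS-driven assembly in a sample well just as it does in an infusion syringe. He should repeat the series in anaerobic 200 mM ammonium formate, pH 8.0.

Because formate still falls short of Tris/NaCl, he should first monitor otherwise identical reactions in those two media at 456 nm and take the ratio of their initial slopes. If his new MS points follow the optical formate curve, he can present a half-time in formate, with that ratio beside it.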